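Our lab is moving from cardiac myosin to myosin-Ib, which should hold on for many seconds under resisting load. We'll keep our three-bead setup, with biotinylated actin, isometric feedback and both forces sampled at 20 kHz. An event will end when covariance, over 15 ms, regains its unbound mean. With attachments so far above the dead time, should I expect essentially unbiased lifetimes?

Long events are easy to find, but your rule ends one at the first moment it looks finished. The longer a state lasts, the more chances there are for a misleading moment, so even rare glitches can set a ceiling on measured lifetime.

With cardiac myosin, feedback recordings can show momentary returns to unbound covariance without any release. Their origin is uncertain, so treat them as a possibility to check in myosin-Ib. If they're present, your longest attachments will suffer most, and lifetime may seem to level off with load when it is really still climbing.

Open a few long attachments and see whether motor-bead force holds through any covariance spikes. If so, stitch the candidates together before excluding or measuring any. The working rule requires both a gap of less than 30 ms, double your window, and no return of that force to baseline. Leave all other gaps alone. Then drop events under 30 ms, and plot lifetime against load both ways to see whether a plateau survives.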